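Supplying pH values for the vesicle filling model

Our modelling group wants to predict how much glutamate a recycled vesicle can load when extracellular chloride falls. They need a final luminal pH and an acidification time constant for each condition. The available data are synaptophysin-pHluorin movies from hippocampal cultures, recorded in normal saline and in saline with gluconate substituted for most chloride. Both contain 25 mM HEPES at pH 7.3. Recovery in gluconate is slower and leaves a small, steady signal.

Establish which parameters belong to chloride before exporting any. In low chloride, final pH becomes sensitive to buffer captured from the bath. Converting the existing plateau directly could build our saline recipe into the model as a chloride requirement, even though HEPES was matched.

1. Record in chloride, gluconate and methanesulfonate, each with 5 and 25 mM HEPES. This is the decisive step, since lowering HEPES or using non-buffering methanesulfonate can restore full recovery without restoring chloride. Do it even if gluconate's calculated buffering looks trivial. Avoid iodide, which passes through many chloride conductances.

2. Change the bath shortly before imaging to limit cytosolic changes. Identify GABAergic boutons with a luminal VGAT antibody and keep them separate, as they may behave differently.

3. Set baseline to zero and the end of stimulation to one, because substitution shrinks responses. Fit an exponential with a free plateau, P, so that incomplete recovery does not distort the time constant.

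4. Obtain the model's rate from an acid quench, since ordinary decay also includes endocytosis. Rapidly apply pH 5.25 MES saline as stimulation ends, acquire at about 5 Hz, and fit the protected signal. Quench unstimulated boutons to determine background and exchange speed. Expect a control time constant of around 5 seconds at room temperature.

5. Convert P only if the plateau resists surface quenching, because the calculation assumes an internal signal. With f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))), calculate q = f(5.6) + P × [f(7.3) − f(5.6)], then pH = 7.09 − log10(1/q − 1)/1.35. Label each value with its anion and HEPES concentration.

6. Export as chloride effects only those that survive both substitutes and both buffer levels. If slowing alone survives, change the model's rate and retain its normal attainable pH. If the plateau always survives, examine retrieval, free calcium and a real chloride requirement first.

The supporting evidence is narrow and the link to glutamate loading is inferred, so test filling predictions independently. Do not transfer these parameters to isolated vesicles.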